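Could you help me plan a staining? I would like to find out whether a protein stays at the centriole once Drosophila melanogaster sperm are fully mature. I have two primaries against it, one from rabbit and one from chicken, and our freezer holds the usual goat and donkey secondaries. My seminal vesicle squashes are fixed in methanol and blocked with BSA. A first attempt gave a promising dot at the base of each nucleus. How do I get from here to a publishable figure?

Most people would repeat the staining with another secondary and show overlap with a centriole marker. Neither check is enough. Most goat and donkey IgG conjugates label that spot in mature sperm with no primary present, across dyes and target species, and their signal partly overlaps real markers. The change that matters most is to remove whole mammalian IgG from your detection.

1. Detect the rabbit primary with an anti-rabbit alpaca VHH nanobody or chicken IgY secondary.
2. Detect the chicken primary with an anti-IgY VHH, if available, or label it directly. Goat anti-chicken is still IgG. For labeling, start with 2 mg/mL carrier-free antibody in 0.1 M bicarbonate, pH 8.3, add a tenfold molar excess of NHS-ester dye for one hour, and desalt. Expect a dimmer signal.
3. Incubate the fixed, blocked squashes with the fluorescent reagent overnight at 4 °C. Wash three times for five minutes in PBS with 0.1% Triton X-100, then three times in PBS. Counterstain DNA and mount.
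4. In parallel, apply each secondary alone to mature sperm, with identical incubation and imaging. Younger cells can look clean even with an unsuitable reagent. For the direct conjugate, use nonimmune IgY matched for concentration and dye load. Accept only a reagent and dilution that leave the nuclear base blank.
5. Include matched nonimmune rabbit IgG, since your rabbit primary might also stick.
6. Confirm any remaining dot with sperm lacking the protein or with a fluorescently tagged version. Use Poc1B-GFP to locate the centriole, as most other markers are gone by maturity.

Few IgY and VHH products have been checked, and the benefit of direct labeling is inferred, so let step 4 decide. The mechanism is unknown, which means you cannot count on serum blocking, shorter incubations or Fab fragments instead.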